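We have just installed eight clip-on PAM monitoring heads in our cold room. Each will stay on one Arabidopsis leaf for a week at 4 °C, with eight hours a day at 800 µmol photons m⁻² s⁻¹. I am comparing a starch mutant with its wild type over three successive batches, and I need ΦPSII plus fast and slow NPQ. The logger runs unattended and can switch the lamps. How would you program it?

Most people would log every five minutes, reasoning that the flashes add almost nothing to the daily light. However, chilled Arabidopsis can be substantially inhibited by measurements less than an hour apart, possibly because each flash floods the electron carriers while carbon fixation and repair are sluggish. A fixed head hits the same patch every time, so it could report its own damage as cold injury.

1. Bring the lamps up in stages, give the plants a day to acclimate, and log one warm day before cooling.
2. Take Fo and Fm once before each dawn, and calculate Fv/Fm = (Fm − Fo)/Fm.
3. Set the daytime interval to 60 minutes. This is the setting that matters most. From F′ and Fm′, obtain ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out any quenching held overnight.
4. Trigger all heads together, switch the lamps off for two minutes, and pulse again for Fm″. Restore the light promptly, because longer darkness can provoke stress responses.
5. Calculate fast NPQ as Fm/Fm′ − Fm/Fm″ and slow NPQ as Fm/Fm″ − 1. The latter combines photoinhibition, zeaxanthin-related quenching and chloroplast movement.

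The hourly figure is a working guide with little evidence behind it. In a full-length pilot, assign half the heads to plants that get the same cold and light but only predawn pulses. Compare Fv/Fm each morning and ΦPSII once on the last day. Slow the logging if the hourly group does worse. Any faster schedule must pass the same test with your pulse settings, and rapid transients belong on spare plants.

Finally, put wild type in every batch and estimate the variance due to batch and genotype. Be wary of any trait for which batch dominates.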